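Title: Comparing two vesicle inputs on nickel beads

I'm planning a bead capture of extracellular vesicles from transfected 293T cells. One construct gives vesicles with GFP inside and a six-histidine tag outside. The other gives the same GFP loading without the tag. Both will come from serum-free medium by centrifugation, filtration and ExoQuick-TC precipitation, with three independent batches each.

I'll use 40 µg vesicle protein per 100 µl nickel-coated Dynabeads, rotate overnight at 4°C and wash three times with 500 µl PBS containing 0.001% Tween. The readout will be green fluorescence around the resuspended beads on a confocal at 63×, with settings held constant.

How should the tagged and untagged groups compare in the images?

Dynabeads have some autofluorescence in the green channel, so even a bead carrying no vesicles may be visible at 63×. Precipitated protein from the medium could add a little more. To mislead you, though, that background would have to differ between the groups or be bright enough to swamp the GFP. You are using the same beads, preparation method, protein input and microscope settings, so it should contribute about equally to both. Bead fluorescence also tends to extend through the bead body, whereas captured vesicles add signal at the surface. Your untagged group already measures this baseline, together with any nonspecific sticking of GFP vesicles.

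The tagged group should be clearly brighter, with a green rim or patchy coating around the beads. Each vesicle can present several exposed histidine tags, giving multivalent binding to the nickel that should readily survive three mild PBS and Tween washes. Individual vesicles are mostly below the optical resolution limit, so expect a merged layer with some brighter spots.

The untagged beads should look dim, with their own faint glow and occasional specks of adsorbed material. Measure rim intensity on many beads at their equatorial plane, average within each batch, and compare the three batch means per group. A consistent excess in the tagged group indicates capture through the histidine tag.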